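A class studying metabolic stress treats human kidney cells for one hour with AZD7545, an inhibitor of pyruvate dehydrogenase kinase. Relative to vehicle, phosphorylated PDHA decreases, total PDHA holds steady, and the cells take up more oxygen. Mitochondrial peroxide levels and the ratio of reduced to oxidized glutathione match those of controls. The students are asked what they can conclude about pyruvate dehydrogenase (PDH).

**1. Why do the unchanged peroxide and glutathione readings matter?**

They indicate no added oxidation. Under peroxide stress, reversible oxidation of three DLAT cysteines probably lowers PDH activity despite dephosphorylation, while glutamine can boost oxygen uptake.

**2. How should these data be analyzed?**

Proceed normally. Divide phosphorylated by total PDHA, compare with vehicle, and report the decrease as supporting activation.

**3. Would an oxidant always reverse that conclusion?**

No. Results differ among research groups, so check oxidant-treated cells with a direct activity assay in reductant-free buffers.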